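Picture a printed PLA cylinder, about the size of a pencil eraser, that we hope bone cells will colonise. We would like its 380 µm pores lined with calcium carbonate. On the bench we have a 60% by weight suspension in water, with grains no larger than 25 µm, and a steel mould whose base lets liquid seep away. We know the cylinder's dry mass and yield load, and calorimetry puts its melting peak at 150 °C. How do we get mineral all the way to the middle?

Most of you would press gently and trust small grains to pass through big holes. But think about the time involved. At 2 mm/min, a 4 mm stroke lasts two minutes, with water seeping out throughout. At 120 mm/min, it lasts two seconds. The slow stroke leaves little coating, and we think that is because the suspension stiffens before it can enter. Both strokes reach the same force, so the gauge will not warn you.

Drive the plunger at 100–200 mm/min, then, directly to a load below yield. Practise on a spare, bringing the stop trigger down if it overshoots. Keep the powder packed around the cylinder for support, and heat at 155 °C for 45 minutes. Let it cool, sonicate it in water for half an hour, and dry it. Mass gained over final mass should be roughly 6–8%, and a cut face will show whether the middle is coated.

The evidence on speed is still thin. With your own mould, change speed alone and find where uptake stops rising.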